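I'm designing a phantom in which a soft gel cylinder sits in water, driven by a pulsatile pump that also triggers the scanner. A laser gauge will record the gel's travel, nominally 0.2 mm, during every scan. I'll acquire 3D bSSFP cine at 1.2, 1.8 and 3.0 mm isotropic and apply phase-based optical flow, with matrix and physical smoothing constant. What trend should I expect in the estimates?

People will ask whether the pump drifts between scans, but your gauge gives each scan its own reference.

The less obvious issue is that you are enlarging the samples across an interface while using brightness as a proxy for position. An algorithm of this kind cannot tell why a sample has brightened. If one ingredient of a mixed sample fluctuates by itself, the change may be booked as movement of the whole.

In your phantom, moving water can vary in bSSFP signal, and the 3.0 mm voxels will merge more of it with the gel's edge. I would suspect an upward trend at the coarse end. If you assumed that blur could only lose motion, you might blame a high reading on the gauge and discard your best reference.

What is known comes from the living brain. There, phase-based estimates are consistent up to about 1.8 mm and can be inflated with larger voxels, although matrix and smoothing are the same. That evidence is qualitative and the mixing explanation is untested, so gel may behave differently. Acquire each resolution at least twice, convert to millimetres using the correct voxel spacing, and divide by the laser reading. A resolution bias should appear as a shift in that ratio exceeding the scatter between repeats. Whatever you find, don't turn it into a correction for brain scans, which should stay at one resolution between 1.2 and 1.8 mm.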